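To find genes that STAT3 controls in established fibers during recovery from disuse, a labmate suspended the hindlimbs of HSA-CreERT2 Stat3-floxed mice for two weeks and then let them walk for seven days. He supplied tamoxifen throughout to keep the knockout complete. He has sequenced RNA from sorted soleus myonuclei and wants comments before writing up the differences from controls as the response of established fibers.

Repeat this with five daily doses that end two weeks before suspension, and none afterward. Reloading activates satellite cells, and once their offspring begin differentiating, this driver can apparently recombine them too, likely before they join a fiber. His present data could thus reflect deletion in both populations and should be labeled accordingly. In the repeat, he should map returning Stat3 expression in situ, remembering that a large return could hide effects. Not every lab sees this loss of specificity, so he should also genotype sorted differentiating progenitors around reloading day 5.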